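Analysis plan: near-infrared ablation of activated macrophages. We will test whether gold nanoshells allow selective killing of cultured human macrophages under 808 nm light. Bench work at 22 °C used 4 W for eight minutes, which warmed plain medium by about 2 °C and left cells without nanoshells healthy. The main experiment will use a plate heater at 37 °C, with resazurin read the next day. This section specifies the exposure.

We will presume that 4 W is harmful at 37 °C, where tolerated power can be three- to fivefold lower. Thermal dose calculated from bulk warming will not count as clearance, because it can predict safety while cells are being lost. Nanoshell-free macrophages will first receive 0, 0.4, 0.8, 1.2, 1.6 and 2 W on the heater. We will select a power below the first decline, retaining at least 90% of the signal of equally warmed, unirradiated wells across three experiments. The expected drop rests on limited mouse-cell evidence, so this titration will decide.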